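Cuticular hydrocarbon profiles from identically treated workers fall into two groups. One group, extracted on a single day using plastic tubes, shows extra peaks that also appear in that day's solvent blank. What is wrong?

That day's extracts are contaminated, most likely by additives that the solvent leached from the plastic tubes. Dirty solvent or instrument carryover is less likely.

- To find the source, run the same solvent from clean glass and after a soak in one of those tubes. Peaks only in the soak implicate the plastic, while peaks in both call for fresh solvent and an instrument blank. Look for phthalates (m/z 149), oleamide and erucamide.
- To rescue the data, remove the blank's peaks from every sample and renormalise. If the groups still separate, or contaminants overlap real hydrocarbons, exclude that batch and extract spare frozen workers.
- Next time, use solvent-rinsed glass vials, PTFE-lined caps and glass pipettes, and check a blank before committing samples.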